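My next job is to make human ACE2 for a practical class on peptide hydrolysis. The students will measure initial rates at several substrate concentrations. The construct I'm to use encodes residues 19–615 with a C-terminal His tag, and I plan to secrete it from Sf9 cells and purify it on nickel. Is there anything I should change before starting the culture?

ACE2 with a C-terminal tag makes me check the boundaries, because the full ectodomain, 19–740, removes its own tag in insect culture. For that form I'd need T371W, or EDTA if I wanted activity.

Mine stops at 615. That is the catalytic domain alone, which in practical experience purifies well with an ordinary C-terminal His tag. It lacks the dimerizing neck, but the class only needs peptide cleavage. The mutation would cripple their enzyme, and EDTA would cost yield needlessly. I'll keep the construct, use normal medium and run the usual nickel prep.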